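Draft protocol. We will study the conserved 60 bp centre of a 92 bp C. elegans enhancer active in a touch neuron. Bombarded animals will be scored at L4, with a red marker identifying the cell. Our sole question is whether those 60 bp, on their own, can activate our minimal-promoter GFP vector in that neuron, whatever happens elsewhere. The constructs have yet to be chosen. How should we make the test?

Comments. Testing a piece apart from its neighbours becomes risky when the answer is carried back to the whole, where control may differ. An enhancer core can work after flank deletion and yet fail after flank substitution.

That could well be true of this one. However, you ask only about the isolated piece in this vector, and silence between substituted flanks could not overturn that answer. Ordinary truncation tests it directly.

1. Clone the 60 bp upstream of the minimal promoter.
2. Use the 92 bp element and the empty vector as positive and negative controls.
3. Score GFP in the marked neuron in several independent lines per construct.
4. Report whether the core is sufficient in this vector.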